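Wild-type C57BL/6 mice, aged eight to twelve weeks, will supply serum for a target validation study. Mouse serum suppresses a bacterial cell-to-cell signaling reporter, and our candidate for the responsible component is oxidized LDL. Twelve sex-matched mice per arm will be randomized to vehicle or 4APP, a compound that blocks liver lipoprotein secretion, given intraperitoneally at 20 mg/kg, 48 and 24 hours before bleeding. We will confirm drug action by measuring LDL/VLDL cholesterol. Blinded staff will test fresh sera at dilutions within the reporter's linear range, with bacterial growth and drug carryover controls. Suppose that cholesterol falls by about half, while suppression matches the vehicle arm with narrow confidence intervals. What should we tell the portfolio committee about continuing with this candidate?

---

An unchanged reporter result counts against oxidized LDL only if the treated sera actually contain less of it. The assay itself looks able to detect a difference. Working within the linear range removes the worry that a halved inhibitor would still saturate the response, and your growth and carryover controls cover the possibility that residual 4APP replaces the lost suppression. With randomization, blinding and narrow intervals, noise is also a poor explanation.

That leaves the link between cholesterol and your candidate. 4APP cuts the supply of new lipoproteins from the liver, and LDL/VLDL cholesterol reports on that bulk pool. Oxidized LDL is a small fraction, formed after secretion, and its concentration depends on oxidant production and clearance as well as supply. If oxidation is the limiting step, plenty of substrate remains after treatment. For illustration, if two particles in every hundred are oxidized, you could remove fifty and still generate the same two. Any oxidative stress from fat accumulating in the liver would further weaken the link.

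The animals add to this uncertainty. Wild-type mice carry most of their cholesterol in HDL and have little LDL, so a fall in the combined measurement could substantially reflect VLDL. Your result would therefore fit either an irrelevant candidate or an active one whose concentration never moved. I can't say which is true, but I am confident that cholesterol alone cannot distinguish them.

Tell the committee that this outcome would show that suppression tolerates a halving of bulk LDL/VLDL cholesterol, while leaving oxidized LDL unresolved. Recommend keeping the candidate until you have measured it directly in the same sera, using an assay validated for mice and aliquots protected from further oxidation at collection. If it fell substantially while suppression held, drop it as the main responsible component. If it did not fall, the experiment never tested it, and the decision should rest on selectively depleting it from serum and adding it back.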